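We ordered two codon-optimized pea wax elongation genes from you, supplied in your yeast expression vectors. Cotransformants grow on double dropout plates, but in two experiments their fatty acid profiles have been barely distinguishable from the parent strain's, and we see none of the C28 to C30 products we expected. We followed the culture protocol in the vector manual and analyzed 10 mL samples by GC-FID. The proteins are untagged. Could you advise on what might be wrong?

The first thing we would check is induction, since growth on double dropout plates only confirms the markers. If your vectors use GAL promoters, residual glucose will repress them. Preculture in selective medium with 2% raffinose, then induce with 2% galactose for 48 hours at 20 to 25 °C, using a Gal positive strain and a double empty-vector control.

Before repeating, look for yeast's native C26:0 in your existing traces. If it is weak or absent, the analysis is probably missing long chains. Transmethylate dried whole cells from 50 mL in 2.5% sulfuric acid in methanol at 80 °C for two hours, concentrate the extract to 100 µL, and inject splitless. Confirm that a C30 methyl ester standard is readily detected.

If C26:0 is strong and induction changes nothing, the pair may be unsuitable. One gene must encode a KCS that accepts C24 to C26 substrates, and efficient C30 production usually needs a compatible CER2-like protein. Run Arabidopsis CER6 with CER2 as a positive control, then swap in each corresponding pea gene. RT-qPCR can check transcription without tags, provided the primers match the optimized sequences and you include a no-RT control. Checking protein accumulation would require tagged versions.

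If galactose induction raises existing products but still gives no C30, the expression conditions may be limiting chain length. Before rejecting the pair, try both genes under the constitutive GPD promoter in a wild-type diploid, grown in selective glucose medium for 72 hours at 30 °C.

If the problem persists, please send us your order number, strain, gene identities and chromatograms so we can review the constructs.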